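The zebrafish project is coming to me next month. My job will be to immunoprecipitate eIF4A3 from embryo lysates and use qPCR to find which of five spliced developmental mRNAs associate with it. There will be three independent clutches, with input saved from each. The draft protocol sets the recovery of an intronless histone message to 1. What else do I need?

I need evidence that this message deserves to be the floor. In human cells, eIF4A3 crosslinks to histone and other intronless RNA classes above controls, though below spliced RNAs. If that carries over to fish embryos and my reference is, say, twofold enriched, all five enrichments will read about half their true size. Even the human findings are mixed across labs, which gives me another reason to check directly.

I will split each clutch's lysate between the eIF4A3 antibody and an equal amount of matched irrelevant antibody. Then I will measure the five targets, the histone message and two other intronless candidates in both IPs and the input. Provided the product doubles each cycle and I process equal volumes, each RNA's enrichment is 2^(Cq_control − Cq_specific). I will also report both recoveries relative to input.

Should the histone message come out enriched, I will see whether eIF4A3 depletion reduces its recovery, and my first alternative will be each target's own control signal. I will set it to 1 only if it matches its control.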